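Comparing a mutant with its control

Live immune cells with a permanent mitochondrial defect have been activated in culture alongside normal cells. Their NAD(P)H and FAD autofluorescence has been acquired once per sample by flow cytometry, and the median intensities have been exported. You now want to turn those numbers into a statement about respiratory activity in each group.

One reading is insufficient. Brief respiratory blockade lowers FAD/(NAD(P)H+FAD), but a persistent defect can raise it, as when activated B cells that cannot properly replicate mitochondrial DNA retain resting-like NAD(P)H.

Repeat the run with resting cells of each genotype included, after 45–60 minutes in glucose-free and glucose-containing media. Take baselines, then track NAD(P)H to a plateau after about 10 µM oligomycin. A clear increase indicates respiration, whereas a high ratio without one suggests impairment. Results vary across laboratories and cell types, so check your conclusion with an oxygen consumption assay.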